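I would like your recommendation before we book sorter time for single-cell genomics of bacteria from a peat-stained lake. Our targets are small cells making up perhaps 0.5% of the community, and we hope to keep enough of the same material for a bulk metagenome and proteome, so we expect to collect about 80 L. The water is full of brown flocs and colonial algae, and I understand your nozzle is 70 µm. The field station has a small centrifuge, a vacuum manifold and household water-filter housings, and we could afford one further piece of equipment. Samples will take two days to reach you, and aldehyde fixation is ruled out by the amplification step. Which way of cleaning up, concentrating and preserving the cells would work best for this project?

I would split the sample at the lake, keeping a small, unconcentrated portion for sorting and filtering the rest for bulk work. At a typical million cells per mL, each millilitre holds about 5,000 targets, so concentration would mostly add losses and clumps. Unless we can enrich them by gating, though, expect only about two targets per 384 cells sorted, and budget plates accordingly.

Pass the water by gravity through 100 µm and then 20 µm nylon mesh, rinsing it whenever flow slows. This protects the 70 µm nozzle. Avoid melt-blown or wound household cartridges, which trap small bacteria well below their rating. Even pleated ones rated at 20 µm can catch many 1 µm cells among their fibres. If the mesh clogs too quickly for the bulk water, try 35 µm pleated polypropylene in your housings. Recovery may vary with the product and as flocs build up, so compare cell counts before and after it, early and late in a full-volume trial, and go coarser if they drop. Check by microscopy that your targets aren't mainly attached to the flocs.

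For sorting, prepare at least ten 1 mL cryovials with final concentrations of 5% glycerol and 1× TE, using sterile, DNA-free reagents. Flash-freeze them within hours, keep them at −80 °C or colder, and avoid refreezing. We would strain them again just before sorting.

For the bulk work, pass the screened water through 3 to 5 µm polycarbonate and collect on 142 mm, 0.2 µm polyethersulfone membranes, or 0.1 µm if the targets are ultrasmall. Bring plenty, as peat water may clog each within a few litres. Freeze separate filters immediately for DNA and protein, keep the prefilters, and plan for humic removal in both extractions.

Spend the money on a liquid nitrogen dry shipper, which covers freezing and the two-day journey, and borrow the large filter holder or run several smaller filters on your manifold. If you already have dependable freezing and dry ice, buy a tangential flow system instead. It handles 80 L more comfortably, although it also concentrates humic colloids, so check cell recovery.

Before booking, send a few trial vials so we can check staining, humic background and amplification on one plate. If freezing proves damaging, try 6% betaine as the cryoprotectant, with chilled, unfixed water as the last resort.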